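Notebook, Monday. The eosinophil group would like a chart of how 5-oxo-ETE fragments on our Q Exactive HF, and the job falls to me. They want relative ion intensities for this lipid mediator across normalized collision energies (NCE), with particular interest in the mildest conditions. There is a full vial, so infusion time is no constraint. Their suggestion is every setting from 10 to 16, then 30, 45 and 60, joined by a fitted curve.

What would those first seven settings buy me? On this instrument, the ion proportions of lipid mediators often sit nearly still until about NCE 18. If 5-oxo-ETE follows that pattern, their ten settings amount to four distinct points, too few for a four-parameter curve. I would also have nothing between 16 and 30, just where things would start to happen.

I can't tell in advance where this compound begins to change, but with a full vial I needn't guess. Every integer from 10 to 60, at about 16 scans each, costs me roughly two minutes.

Afterward I'll pull out the ions within 5 ppm, divide by each scan's total and look at the averages before fitting anything. Then I'll fit a shifted, scaled log-normal to each ion and plot the residuals by energy.

The group will read the mild end most closely, and I don't want them mistaking a fitted slope for chemistry. If that end is flat, I'll show measured points there and start the fitted lines above its edge.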